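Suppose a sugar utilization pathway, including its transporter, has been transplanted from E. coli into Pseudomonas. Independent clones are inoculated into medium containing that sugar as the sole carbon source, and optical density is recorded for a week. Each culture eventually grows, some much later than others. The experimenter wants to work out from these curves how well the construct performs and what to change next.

Cells growing exponentially from number N₀ at time t₀ reach a detectable number N at

t = t₀ + ln(N/N₀)/μ.

If poor uptake merely lowers μ, equal inocula should appear at similar times. If a component prevents growth, rare mutants that escape it found the population instead. Their N₀ is tiny and their t₀ varies, producing long, scattered lags. The slope of ln(OD) then gives the mutants' μ.

It follows that you should seek a harmful or overactive component before adding transport or expression. Record lag and rate separately, retest colonies from late cultures, and sequence independent prompt growers. Recurring stops or frameshifts argue for removing a gene. Missense changes call for a deletion to test whether it is needed. Rebuild the change in the unevolved parent, and require both lag and rate to match the isolates.

For P. taiwanensis with a XylE-containing xylose isomerase module, the practical consequence is to use araCBAD alone, since araE impairs arabinose growth even in natively regulated single copy. Evidence across labs is mixed, so compare both designs in your strain.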